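A blank well in a pooled-peptide test seems to say that a serum has no antibodies. Yet that serum may react with one of the peptides alone. At a fixed total, each addition dilutes the rest, probably preventing antibodies from binding with both arms. More generally, a weak response can reflect what else was given a share of limited space.

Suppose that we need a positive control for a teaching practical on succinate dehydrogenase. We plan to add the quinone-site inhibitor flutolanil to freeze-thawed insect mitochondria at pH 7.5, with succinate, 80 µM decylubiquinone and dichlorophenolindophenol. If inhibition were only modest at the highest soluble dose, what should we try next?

This mixture also makes two ingredients share a fixed capacity. The enzyme's quinone sites stand in for the well, and flutolanil for the crowded peptide, although here the rival, decylubiquinone, displaces it directly. Inhibition will read low, and we might reject a serviceable compound. How much of the weakness arises this way has to be measured.

The next experiment should therefore contain no added quinone. Follow succinate:cytochrome c reductase, for which the membrane's supply suffices, keeping uninhibited activity alike across samples. Preincubate with 10 mM succinate and then flutolanil, with cyanide and rotenone present. Add 40 µM oxidized cytochrome c and read at 550 nm. Restoring 80 µM decylubiquinone to treated and vehicle reactions should reduce percent inhibition. Before adopting the compound, verify that it largely spares cytochrome c reduction driven by 20 mM glycerol-3-phosphate, so that the class will not be watching inhibition of complex III.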